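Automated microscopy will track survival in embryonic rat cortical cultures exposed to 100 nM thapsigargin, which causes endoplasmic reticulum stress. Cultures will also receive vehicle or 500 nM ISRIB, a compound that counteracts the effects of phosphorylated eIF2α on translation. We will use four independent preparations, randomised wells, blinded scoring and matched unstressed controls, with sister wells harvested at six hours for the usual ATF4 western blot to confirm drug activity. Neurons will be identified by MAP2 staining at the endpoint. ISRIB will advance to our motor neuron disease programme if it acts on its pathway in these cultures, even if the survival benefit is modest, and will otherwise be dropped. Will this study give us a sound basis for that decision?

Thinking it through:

Because you will accept a modest survival benefit, your decision really rests on the ATF4 blot. Four preparations might miss a 10% survival difference, but that would not change your choice. Endpoint MAP2 staining could miss neurons that have already died, but that also affects only the survival estimate. The dose looks ample too, since 500 nM is some fifty to a hundred times ISRIB's usual half-maximal concentration in cells.

The strength of the stress matters more. ISRIB stabilises active eIF2B, which phosphorylated eIF2α inhibits, and it loses effect once that inhibitor becomes abundant. Since eIF2 outnumbers eIF2B severalfold, phosphorylating a few tens of percent can overwhelm it, however much drug is present. Thapsigargin inhibits its calcium pump at low nanomolar concentrations, so 100 nM could take your neurons near that limit.

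Would the blot then reveal a partial effect? ATF4 translation switches on as initiation falls, but levels off under strong inhibition. If stress cut protein synthesis to 20% of normal and ISRIB restored it to 40%, you would have doubled translation while ATF4 could remain almost fully induced. By six hours, increased ATF4 transcription also contributes, and a 20% reduction in the band would be within ordinary blot variation. The lysate also pools neurons with any glia present, so even a clear fall would not show which cells had responded. Randomisation and blinding cannot remove either ambiguity.

As it stands, the study risks making you drop a drug that is acting in your neurons. I cannot be sure that ATF4 will stay high, and results in neurons differ between labs, but I am confident that an unchanged band would not establish inactivity. Add a short puromycin pulse in sister wells and measure protein synthesis in MAP2-positive cells, with and without ISRIB. Run that comparison at both 100 nM thapsigargin and a milder dose, such as 10 nM, and let recovery of neuronal translation at either dose decide whether ISRIB advances.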